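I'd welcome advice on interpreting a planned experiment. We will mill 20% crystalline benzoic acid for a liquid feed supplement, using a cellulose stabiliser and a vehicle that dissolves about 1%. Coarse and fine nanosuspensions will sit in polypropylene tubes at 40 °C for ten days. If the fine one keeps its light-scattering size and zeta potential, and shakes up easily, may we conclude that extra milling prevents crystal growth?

You would be inferring that no part changed from a reading of the whole, and plentiful unchanged material can mask a busy fraction. Trypanosomes fed labelled acetate seem to make no fatty acids, for example, probably because their large unlabelled store dilutes the new product.

Your store is the mass of nanoparticles, and your new product would be a scattering of large crystals, which might also settle before measurement. Surface charge and easy shaking tell you about aggregation and caking. You could therefore credit milling with preventing something that it encouraged.

Concentrated drug nanosuspensions can pass all those tests while growing micron-sized needles. The finest can be most prone, probably because small particles dissolve preferentially, with heat speeding the transfer. Whether benzoic acid behaves so needs checking. Look at both grades, redispersed but undiluted, at 200× and 500× before and after storage, without letting slides dry. Fail either if needles exceed 2 µm. Without those images, report only that mean size changed little and crystal growth was not assessed.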